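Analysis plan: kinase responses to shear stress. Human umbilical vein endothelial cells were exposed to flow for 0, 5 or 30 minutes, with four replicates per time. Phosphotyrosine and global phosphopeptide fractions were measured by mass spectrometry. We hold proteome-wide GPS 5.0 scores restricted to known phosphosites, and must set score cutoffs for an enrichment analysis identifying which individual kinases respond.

We will first measure substrate-set overlap at every stringency, separately by kinase class, counting kinases whose intersection-over-union with any other reaches 0.5. The cutoff with the lowest count and acceptable coverage will be adopted.

Provisional false-positive rates are 2% for serine/threonine and 15% for tyrosine, because tightening GPS tyrosine models to 4% increases overlap, linking distant families. Their best scores may converge on well-studied sites. As that is unproven, we will test whether high-stringency kinase assignments per site increase with database listings. Inseparable kinases will be reported jointly.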